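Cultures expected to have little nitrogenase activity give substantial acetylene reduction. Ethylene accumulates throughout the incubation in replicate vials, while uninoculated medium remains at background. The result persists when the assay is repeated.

My best bet is real nitrogenase activity, because the cultures are less repressed or less deficient than you expected. If you are relying on ammonium repression, they may have used it up. Measure ammonium at assay time, or retest a dilute, growing culture with a fresh 15 to 25 mM supply. Loss of activity points to depletion.

If you are relying on a nif deletion or molybdenum starvation, a vanadium or iron-only enzyme may be working. Look for ethane, which can be 1% of the ethylene or less, and test for repression by growth with molybdate. With intact nif genes and no ethane, suspect residual molybdenum, and use acid-washed vessels and several Mo-free transfers. In Mo-depleted medium with vanadate, even Azotobacter vinelandii lacking vnfDGK and anfDGK can make both gases, possibly because its Mo enzyme protein, NifDK, accepts the vanadium cofactor. If that is your setup, blot for NifDK and compare a vanadium-free culture.

Next consider a mixed or mislabelled culture. Streak it, check the genotype by PCR and repeat from frozen stock.

Your medium blank cannot exclude ethylene made by the cells through another route, so include inoculated vials without acetylene in the very next run. Ethylene there indicates another source, especially in media containing methionine or yeast extract, and calls for defined medium. Run those vials alongside the fresh ammonium treatment and a known nonfixing strain. If the result remains ambiguous, sustained growth in nitrogen-free medium supports fixation, and nitrogen-15 incorporation settles it.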